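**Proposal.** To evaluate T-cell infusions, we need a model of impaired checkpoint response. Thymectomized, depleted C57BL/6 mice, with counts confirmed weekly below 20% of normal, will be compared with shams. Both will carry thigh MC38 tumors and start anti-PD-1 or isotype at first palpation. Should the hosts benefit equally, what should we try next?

**Review.** Many would suspect T-cell rebound, but your weekly counts would exclude it.

I would look at how little the assay demands. A shortage stays invisible until the work exceeds what the remaining supply can do. A few functional T cells can apparently handle a tiny MC38 tumor, so you might discard a useful model as having nothing to rescue.

Anti-PD-1 alone can mask severe lymphopenia, so vary the starting size next, including 100–200 mm³, in both hosts. You need your own pilot because normal mice respond at those sizes in some laboratories and not in others. If the larger tumors resist even in shams, give every arm 12 Gy locally and 4 mg/kg cisplatin at 100–150 mm³, then 10 mg/kg antibody or isotype 2, 5 and 8 days afterward. The evidence is thin, but this can restore benefit in shams only. Confirm that gap before infusing any cells.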